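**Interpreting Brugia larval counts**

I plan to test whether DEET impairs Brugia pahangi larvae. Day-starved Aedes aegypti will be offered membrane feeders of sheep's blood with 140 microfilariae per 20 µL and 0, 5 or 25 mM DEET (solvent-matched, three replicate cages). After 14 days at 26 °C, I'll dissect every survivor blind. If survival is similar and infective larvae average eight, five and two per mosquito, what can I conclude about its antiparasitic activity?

I'll start as a microfilaria in the feeder. I sit in blood containing DEET, but I can only become an infective larva if a mosquito swallows me. She lands, probes and tastes, and DEET deters her both by smell and on contact with her mouthparts. At 5 and 25 mM, roughly 0.1% and 0.5%, I'd expect her to refuse more often or stop early, even when hungry. Solvent matching does nothing about that.

Is this enough to explain the counts? The blood holds seven microfilariae per microlitre, so a full meal of roughly 3 µL delivers about 21. Eight larvae would mean about 40% success. With exactly the same success, average meals of about 1.9 and 0.75 µL would give five and two. So would full meals taken by about 60% and 25% as many females. Those are plausible responses to a feeding deterrent. Because I dissect every survivor, females that never fed count as zeros, and since they live perfectly well on sugar, similar survival doesn't reassure me.

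I can therefore conclude only that offering DEET-treated blood lowers the later larval burden. Reduced parasite intake is the likeliest explanation, and antiparasitic activity remains unshown. I would record the proportion feeding, keep only engorged females, and dissect a subset from each cage immediately to count ingested microfilariae, then compare infective larvae per microfilaria ingested. If too few feed at 25 mM, I would expose microfilariae to DEET separately, wash them and feed them in DEET-free blood.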